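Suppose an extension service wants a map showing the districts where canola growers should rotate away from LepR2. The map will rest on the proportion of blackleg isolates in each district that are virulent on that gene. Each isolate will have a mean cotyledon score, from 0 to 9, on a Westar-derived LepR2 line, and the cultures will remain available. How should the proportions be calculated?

A high score can arise in two ways. The isolate may be virulent, or it may be avirulent and meet a weakened response, which on this line sometimes gives 7 or more.

Let p be the true virulent proportion and w the proportion of avirulent isolates that score high. If all virulent isolates score high, counting means above 6 gives

apparent proportion = p + (1 − p)w.

For a given w, the excess is largest where virulence is rarest. One avirulent control cannot supply w, because the weakening varies by isolate. Each high scorer is therefore undetermined until tested where LepR2 responds strongly.

Check the seed with several known avirulent isolates and a virulent one. Then inoculate the original line, Topas LepR2 and susceptible Topas DH16516 together. At 14 days, repeat with fresh inoculum unless DH16516 exceeds 8. On Topas LepR2, count resistance (roughly 2–5) as avirulence and full disease (generally above 8) as virulence.

Map confirmed virulent isolates divided by all isolates typed, and show the unresolved intermediate share separately.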